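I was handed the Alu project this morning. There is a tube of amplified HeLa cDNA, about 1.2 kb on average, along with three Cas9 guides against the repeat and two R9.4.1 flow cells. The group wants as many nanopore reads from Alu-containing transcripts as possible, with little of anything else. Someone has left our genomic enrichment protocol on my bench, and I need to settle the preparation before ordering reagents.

I should count ends first. For 2 µg, 3 × 2 ÷ 1.2 gives 5 pmol, twenty-five times what 30 kb DNA would have. Each keeps its 3′ hydroxyl after dephosphorylation and can probably catch an adapter by one strand. I would lose upwards of half my pores to adapters that read nothing.

My priority is therefore a dideoxy block. I'll incubate the 2 µg in 50 µL of transferase buffer containing 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours), inactivate (75 °C, 20 minutes), and recover it on beads. Phosphatase treatment, its inactivation and Cas9 cutting come afterward, so the fresh cuts stay ligatable.

I also need thermolabile protease, since bound Cas9 hides one side of each cut. Digesting it and inactivating the protease before tailing and ligation should roughly quadruple output.

The mechanism is inferred rather than proven, so I'll hold back the second flow cell until the first shows hardly any adapter over 30 minutes and reads leaving each cut both ways.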